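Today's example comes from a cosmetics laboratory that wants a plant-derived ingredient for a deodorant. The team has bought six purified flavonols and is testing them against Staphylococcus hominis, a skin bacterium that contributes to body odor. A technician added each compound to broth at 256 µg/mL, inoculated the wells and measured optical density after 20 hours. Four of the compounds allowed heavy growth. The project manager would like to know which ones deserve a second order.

Cross those four off now, and you may throw away a compound that works at an eighth of the dose. You would be assuming that less compound always means less inhibition. With Staphylococcus aureus, some flavonols can stop growth at one concentration and let it return at just two to four times that amount. That evidence is thin, laboratories get different answers, and it may not carry over to S. hominis. You have to check in your own organism.

So what can the technician write today? Only this: "No inhibition at 256 µg/mL after 20 hours; MIC not determined." MIC means minimum inhibitory concentration, and nobody has looked for a minimum yet.

Here is the step that matters most. Run each compound at 8, 16, 32, 64, 128, 256 and 512 µg/mL, and read every well. Don't skip steps, because the active range may be one well wide. Don't drop the top end either, because other flavonols need those doses, and some kill there without regrowth. Each compound has to show you its own range.

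Keep the solvent level equal throughout. These compounds can color the broth or precipitate, so give every concentration a blank without cells. Then work out percent inhibition, dose by dose, as 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

Keep anything that reaches about 50% anywhere. Please don't average the doses or force an S-shaped curve through them, since either can erase your one good well.

For the compounds you keep, run 2–512 µg/mL, going lower if the bottom well is inhibited. Report the lowest concentration that reproducibly prevents growth, along with any higher ones that allow it. If growth does return higher up, repeat the series and read OD600 hourly for 24 hours. That separates a real reversal from a pipetting slip and shows whether growth was merely delayed. Then you can place the order.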